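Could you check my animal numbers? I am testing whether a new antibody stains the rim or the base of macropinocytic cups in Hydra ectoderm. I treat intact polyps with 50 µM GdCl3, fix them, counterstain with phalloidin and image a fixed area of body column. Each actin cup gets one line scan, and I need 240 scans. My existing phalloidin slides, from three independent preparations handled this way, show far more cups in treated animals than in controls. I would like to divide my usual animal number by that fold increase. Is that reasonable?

Yes, use the fold increase from your slides.

That shortcut causes trouble when cup counts are used to predict a later stage, such as dextran-filled macropinosomes. Cups can accumulate by lingering or failing to close, and gadolinium enriches them in intact Hydra without a detectable gain in filled vesicles after a short pulse. Your line scans, however, are taken on actin cups. You counted the very structure you will collect, in the same kind of preparation, so the enrichment applies directly.

1. From your slides, calculate the mean number of scannable cups per control animal, c, and per treated animal, t. Use the same imaged area for both, and apply the orientation and image quality criteria you will use for the scans.

2. Calculate the enrichment as k = t/c. Look at each preparation separately too, so that one unusually rich batch does not set your expectations.

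3. Calculate the treated animals needed as 240/t, rounded up. This is the same as dividing the control requirement, 240/c, by k. If t were 12, for example, you would need 20 animals.

4. Add your usual allowance for animals lost during staining and mounting, and spread the total over at least three independent preparations.

5. Keep the polyps intact, and keep the dose, exposure time and fixation the same as for your existing slides. Include a control without primary antibody to judge background.

6. Count usable cups in the first batch and adjust the remaining numbers if the yield differs from t.

7. Score rim and base signal for each cup, recording its animal and preparation. Analyze cups as nested within animals and animals within preparations.

Describe the result as localization in cups of gadolinium-treated animals. You do not need a dextran pilot to justify these numbers, so go ahead with the smaller batch.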